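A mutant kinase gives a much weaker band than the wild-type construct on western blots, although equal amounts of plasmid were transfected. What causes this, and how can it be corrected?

Most often the mutation destabilizes the kinase fold, so the protein is degraded faster. I'd consider these causes, in order:

1. The mutant is unstable or insoluble. Try 10 µM MG132 for four to six hours, and blot the lysis pellet in SDS buffer. Recovery with MG132 indicates degradation, while signal in the pellet indicates aggregation. Growth at 30 to 32°C can help, but a different substitution is usually better, such as catalytic Asp to Asn in place of a lysine mutation.
2. The plasmid prep is poor. RNA inflates NanoDrop readings and endotoxin reduces transfection, so check on a gel, measure by Qubit, and prepare both plasmids side by side.
3. The construct has another error. Sequence the whole plasmid and reclone if necessary.
4. The antibody recognizes the mutant poorly. If its epitope covers the mutation or is affected by phosphorylation, blot for a tag.
5. The mutant is toxic. If you see cell loss, harvest earlier or use an inducible promoter.

The quickest test is to cotransfect a little GFP plasmid, with and without MG132. Low GFP points to the prep or toxicity, while equal GFP points to the construct or protein.

If the difference persists, reduce the wild-type plasmid until the bands match, topping up with empty vector. Matching levels won't repair misfolding, so confirm any phenotype with a second mutant.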